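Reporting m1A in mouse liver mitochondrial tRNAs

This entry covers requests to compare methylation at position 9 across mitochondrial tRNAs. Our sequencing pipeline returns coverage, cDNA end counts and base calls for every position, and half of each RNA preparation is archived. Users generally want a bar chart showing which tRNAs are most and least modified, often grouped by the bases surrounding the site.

1. Compute s = a + (1 − a)m to capture both stops and errors. Here a is the fraction of reads covering the 3′ neighbour that end there, and m is the mismatch fraction at the site.

2. Verify the assignment and background, preferably with methyltransferase-deficient material, because other modifications can imitate m1A.

3. Plot unranked intervals from s to 100%, stating that equal recovery of stopped and read-through cDNAs is assumed. This step matters most. Some methylated molecules yield normal reads, and that hidden share varies by site, so equally modified tRNAs can give severalfold different signals.

4. Make no exception for shared neighbours or matching oligonucleotide standards, since neither establishes detectability in native tRNA.

5. If a ranking is needed, purify each tRNA from the archive for isotope-dilution nucleoside LC-MS. Multiply m1A/A by its adenosine count. Use fragments if it has a second m1A, because digestion pools sites.

6. Record s divided by occupancy as the detection probability for that site and protocol only. Evidence for unequal detection is limited, so this is also our local check.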